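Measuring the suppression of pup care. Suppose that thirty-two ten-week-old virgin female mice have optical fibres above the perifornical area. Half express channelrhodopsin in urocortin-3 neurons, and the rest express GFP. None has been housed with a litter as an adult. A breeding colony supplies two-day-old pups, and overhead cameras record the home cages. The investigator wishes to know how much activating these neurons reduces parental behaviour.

Although most experiments begin with a baseline, this one should begin with stimulation. Every pup test is also a lesson, and one unstimulated first encounter can establish parenting that these neurons no longer override. Baselines, familiarisation and screening can all hide a real effect.

Habituate the females to the room and tether without pups. On three consecutive days, test both groups identically with the laser ON, OFF and ON. Place two pups opposite the nest and allow five minutes from first snout contact, stopping immediately if one is bitten. Score pups retrieved, latency, time in the nest with pups and investigation bout length, censoring the latencies of non-retrievers.

Analyse the group-by-session interaction. Controls should improve with practice, whereas stimulated females should fall back on day three, so an uneventful first day is no reason to stop. Check locomotion, and compare groups during OFF for lingering suppression.

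This design cannot distinguish acute from cumulative effects. The order effect rests on limited evidence from one circuit, and for other circuits both orders should be piloted if animals allow.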